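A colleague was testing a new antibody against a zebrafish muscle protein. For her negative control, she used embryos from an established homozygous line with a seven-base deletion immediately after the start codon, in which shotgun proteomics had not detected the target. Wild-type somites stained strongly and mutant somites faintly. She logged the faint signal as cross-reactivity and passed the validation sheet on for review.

The verdict is premature, because the antibody may be detecting its true target. Such early frameshifts can permit downstream initiation despite intervening out-of-frame ATGs, at levels shotgun proteomics misses. Up to roughly 10% may persist, although that estimate derives from one mammalian protein and needs checking in fish.

She should obtain an independent gene deletion, verify the locus and absence of transcript, and stain all three genotypes together. Unsaturated means give the surviving fraction as (mutant − null)/(wild type − null). Only staining that persists in the null should be logged as nonspecific.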